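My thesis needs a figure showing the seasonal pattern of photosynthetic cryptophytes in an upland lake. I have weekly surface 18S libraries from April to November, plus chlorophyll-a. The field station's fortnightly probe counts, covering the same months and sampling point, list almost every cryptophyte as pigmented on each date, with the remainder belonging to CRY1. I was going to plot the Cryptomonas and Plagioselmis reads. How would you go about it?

Filter by taxonomy as you intended, keeping Cryptomonas and Teleaulax/Plagioselmis and dropping CRY1 and any Goniomonas. This becomes misleading when other cryptophytes without chloroplasts are common, since they seem to be classified among the genera you keep. In such lakes, the curve needs to be built from plastid-scored cells. The station's counts cover your whole season and show that the few unpigmented cells belong to a lineage you already exclude.

Next, remove animal and land plant reads, so that a stray copepod or pollen grain does not distort the denominator. Discard poorly sequenced libraries. For each remaining date, divide the retained cryptophyte reads by all remaining eukaryotic reads, and plot the weekly values. Put chlorophyll-a in a second panel on the same time axis, bearing in mind that other algae contribute to it.

Call the series "18S relative abundance of photosynthetic cryptophytes," and cite the station's counts in support of the filter. Note in the caption that gene copy number and changes in other taxa affect peak heights. No further microscopy is needed.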